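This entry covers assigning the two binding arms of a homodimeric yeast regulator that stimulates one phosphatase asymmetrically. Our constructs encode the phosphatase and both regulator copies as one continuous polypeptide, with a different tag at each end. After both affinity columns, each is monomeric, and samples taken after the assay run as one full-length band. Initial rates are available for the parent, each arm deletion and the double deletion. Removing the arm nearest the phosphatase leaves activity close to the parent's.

A deletion can look falsely harmless when it loosens a complex enough for a separately expressed subunit to escape and form active wild-type dimers. Here both copies belong to one chain that stays whole and monomeric, so there is no separate subunit to escape. Compare the rates directly.

1. Divide each initial rate by the enzyme concentration, so that differences in loading do not pass for differences in function.
2. Confirm that the parent is clearly faster than the double deletion, because that gap defines the activity attributable to the arms.
3. For each single deletion, calculate (mutant − double deletion)/(parent − double deletion). This gives the fraction of arm-dependent activity retained.
4. Estimate uncertainty from independent preparations, since a small shortfall may be ordinary batch variation.
5. Read a value near one as showing that the missing arm is dispensable while the other is present. That is the appropriate conclusion for the arm nearest the phosphatase under these conditions. A value near zero for the opposite deletion would identify the required arm.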